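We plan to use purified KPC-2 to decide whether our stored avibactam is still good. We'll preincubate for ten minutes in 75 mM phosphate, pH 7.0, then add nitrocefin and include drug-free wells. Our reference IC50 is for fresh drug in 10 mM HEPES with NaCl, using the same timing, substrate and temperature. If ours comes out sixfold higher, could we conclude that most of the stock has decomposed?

That comparison changes the most abundant solute along with the age of the drug. Anything so concentrated can exert effects that would be negligible in small amounts, including changing how another substance acts. Microbiologists meet this when a strong buffer permits normal growth alone yet intensifies inhibition by organic acids, possibly by raising ionic strength. Their buffer-only control misses it, and your drug-free wells would too.

Your buffer shifts potency in the opposite direction, by hindering the drug's access to the enzyme. Perfectly good avibactam could give that result and be thrown away.

The reason is that phosphate competitively inhibits KPC-2, with a Ki of about 7 mM. At 50 to 75 mM, expect Km and IC50 to be several times too high. Test stored and fresh drug side by side in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. To isolate the buffer's contribution, also titrate fresh drug in 10 and 75 mM phosphate, matching ionic strength with NaCl. Suspect decomposition only if the stored drug is weaker in the same buffer.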